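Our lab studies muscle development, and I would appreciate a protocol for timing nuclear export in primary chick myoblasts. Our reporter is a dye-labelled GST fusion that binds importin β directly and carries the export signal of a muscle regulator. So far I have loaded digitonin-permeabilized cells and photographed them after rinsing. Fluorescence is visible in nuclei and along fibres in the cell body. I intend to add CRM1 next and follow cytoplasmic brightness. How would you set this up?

Those fibres are glowing before you have added CRM1, so reporter is probably adsorbing to cytoplasmic remnants. In ordinary buffer, you could mistake it for exported protein. I would include 0.01% Triton X-100 during both loading and export, and measure loss from the nucleus. So little detergent can curb adsorption without breaching the envelope. Experience with it is slim and may not carry over to chick cells or dye-labelled cargo, so validation is built into this plan.

1. Treat with digitonin as usual and rinse. Pipette Triton from a diluted working stock, since overshooting can open nuclei.
2. Load for one hour at room temperature with 1 µM reporter, 1 µM importin β1, 1 µM NTF2, 2 µM Ran, an energy-regenerating system and 0.01% Triton. Loading can work without leptomycin B despite the export signal.
3. On the first day, also load with no blocker and with 1% BSA, photographing all three identically. BSA may leave slightly more background. Use the whole 10 mg/mL, as 1 mg/mL may be too little.
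4. Rinse without fixing. Start export with 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and the same additive. Fix coverslips at the start and at successive times.
5. Divide nuclear reporter intensity by DNA stain intensity for no fewer than 30 cells at each point.
6. Test the barrier after the combined loading and export period. Choose an antibody that recognizes a chicken intranuclear protein, and stain with no extra permeabilization. It should reach its target after 0.25% Triton but not after 0.01%. Add a reporter-sized dextran test to catch smaller openings.
7. Show that loading fails without receptor or energy, and that nuclei stay bright when export factors are withheld. Otherwise, you may be timing leakage.

Continue with the condition that gives the faintest fibres and passes every control. Should myoblast nuclei prove sensitive, reduce the Triton or move to 1% BSA.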